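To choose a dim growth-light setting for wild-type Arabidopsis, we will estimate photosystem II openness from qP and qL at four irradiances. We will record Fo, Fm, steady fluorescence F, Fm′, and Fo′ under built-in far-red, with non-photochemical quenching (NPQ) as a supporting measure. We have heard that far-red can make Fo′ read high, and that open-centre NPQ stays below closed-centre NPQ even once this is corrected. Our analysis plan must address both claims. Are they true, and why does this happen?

Yes to both. Built-in far-red can slightly increase measuring intensity, and fluorescence follows, so Fo′ reads high and open-centre NPQ low. After correction, that NPQ is still about a third below the closed-centre value in wild-type Arabidopsis. Relaxation during reopening is not the reason. Extra quenching by triplet states in closed centres is one candidate, competing with the idea that the decay rates do not simply add.

The inflation matters most for our decision. We will calculate qP = (Fm′ − F)/(Fm′ − Fo′) and qL = qP × Fo′/F. An overstated Fo′ raises both, making centres appear more open than they are.

We will begin by alternating far-red on and off over an inert fluorescent standard and a non-fluorescent blank at our chosen settings. A response in either will prompt a provisional correction: subtract the blank offset, then divide far-red readings by the standard's net on/off ratio. It must also level a second standard of different brightness.

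We will choose the irradiance from qP and qL calculated with the checked Fo′, without adjusting it further to close the NPQ gap.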